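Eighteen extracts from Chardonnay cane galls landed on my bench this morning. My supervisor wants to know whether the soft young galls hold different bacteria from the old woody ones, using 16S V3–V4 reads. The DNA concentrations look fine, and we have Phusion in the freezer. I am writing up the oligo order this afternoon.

Standard primers would mostly give me chloroplast. Ending the reverse primer on a bacterial base that mismatches chloroplast can nearly erase those reads without blockers, but I expect Phusion to proofread that base away. So today's order gets a phosphorothioate bond between the final two bases, unless I move to non-proofreading Taq. Reports are inconsistent, and I won't trust the one unexplained gall exception. I'll sequence a few extracts with both primers first. Only after seeing chloroplast suppressed will I tentatively count on 30–90% bacteria, with the rest chiefly mitochondrial.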